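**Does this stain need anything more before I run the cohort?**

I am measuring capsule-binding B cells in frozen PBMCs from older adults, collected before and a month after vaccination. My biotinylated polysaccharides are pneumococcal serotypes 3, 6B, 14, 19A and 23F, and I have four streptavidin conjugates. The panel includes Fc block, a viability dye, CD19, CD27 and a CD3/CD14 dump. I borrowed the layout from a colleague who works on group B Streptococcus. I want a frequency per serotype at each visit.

**Best answer**

Your panel is fine for these antigens. Your colleague may use an extra anti-Siglec-9 step, because group B Streptococcus capsules bear sialic acid and can stick to B cells through Siglecs, slipping past dump, decoy and two-colour gates. Your five pneumococcal capsules contain no sialic acid. That route of binding is absent, so go ahead with an ordinary multimer stain.

1. Write out the six possible pairs of your four conjugates. Assign five to serotypes and leave the last unused.
2. Make every serotype and colour combination in its own tube. Feed in streptavidin a little at a time, finishing at a polysaccharide-to-streptavidin molar ratio of 4:1.
3. Fill the spare binding sites with 28 µM biotin. Just before staining, centrifuge at 2,500 × g for five minutes and take the supernatant.
4. Put the thawed cells in PBS with your viability dye and Fc block for 20 minutes on ice. Wash using PBS supplemented with 0.5% BSA and 2 mM EDTA.
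5. Label with your surface antibodies for another 20 minutes on ice, and wash.
6. Remove a portion as a no-multimer control. Add probes to the remainder at about 5 µg/mL, leave for 30 minutes on ice, wash and acquire.
7. Among live, dump-negative B cells, count those showing a serotype's two colours and no other probe colour. Divide by total B cells, and tabulate cells binding several serotypes separately.

Do the usual validation before starting the cohort. Beads coated with a typing antiserum should light up with the corresponding probe alone. A 30-minute pre-incubation with unmodified polysaccharide, starting at 100 µg/mL, should suppress its own serotype and leave the others.

Events in the unused pair tell you how low you can measure. Around one per 100,000 B cells is feasible if you collect enough cells, which matters most for the pre-vaccination samples.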